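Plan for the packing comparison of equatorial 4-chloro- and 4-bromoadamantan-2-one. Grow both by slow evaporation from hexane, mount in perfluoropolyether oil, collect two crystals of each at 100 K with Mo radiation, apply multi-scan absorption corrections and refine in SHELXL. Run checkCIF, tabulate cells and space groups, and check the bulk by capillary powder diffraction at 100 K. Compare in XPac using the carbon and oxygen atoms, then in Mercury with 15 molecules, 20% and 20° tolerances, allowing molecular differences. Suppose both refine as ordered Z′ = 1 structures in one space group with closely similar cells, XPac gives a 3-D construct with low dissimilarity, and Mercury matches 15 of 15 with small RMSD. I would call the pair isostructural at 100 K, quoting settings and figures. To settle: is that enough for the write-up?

An isostructurality claim requires that the crystals contain the intended compounds, represent their samples and share a packing arrangement. Evaporation from hexane could selectively crystallize an axial impurity or a minor polymorph, leaving the main material in solution. However, refinement locates the heavy halogen unambiguously and so establishes the equatorial configuration, while bulk powder diffraction tests whether the chosen crystals are representative. These molecules are chiral, but a racemic packing in one crystal and a single-handed packing in the other would be hard to reconcile with the shared space group and ordered Z′ = 1 models.

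Mounting and cooling offer the next opportunities for change. Perfluoropolyether oil is inert and a poor solvent for such compounds. Adamantane derivatives often form orientationally disordered phases and transform on cooling, so the structure at 100 K might differ from the one that grew. That would threaten a claim about room temperature, but this claim is restricted to 100 K, and the powder is measured there too. Frozen-in disorder is also inconsistent with the supposed ordered refinements. Bromine absorbs Mo radiation appreciably, yet multi-scan correction is normally adequate, and residual errors would affect displacement parameters far more than molecular positions.

The comparison itself discards some information, because XPac sees only carbon and oxygen. Nearly spherical cages might conceivably match while their halogens point in different directions. Including the carbonyl oxygen strongly constrains cage orientation, however, and the refined halogen positions and Mercury overlay would expose any remaining mismatch. Allowing molecular differences is necessary to compare chlorine with bromine. The 20% and 20° tolerances could admit a loose resemblance, but 15 of 15 with a small RMSD, similar cells and a low-dissimilarity three-dimensional construct indicates a close one.

None of these risks remains substantial on the stated results, and the work should go ahead as planned. With the planned powder patterns agreeing with the models, the pair can be described with high confidence as isostructural at 100 K, quoting the settings and figures as proposed.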